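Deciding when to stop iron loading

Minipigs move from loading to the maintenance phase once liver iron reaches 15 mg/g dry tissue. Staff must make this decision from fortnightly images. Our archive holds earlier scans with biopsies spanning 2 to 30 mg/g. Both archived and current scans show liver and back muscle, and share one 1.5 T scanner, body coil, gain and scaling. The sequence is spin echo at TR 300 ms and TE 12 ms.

1. Base the decision on undivided liver signal. Under constant settings, normalizing to muscle can introduce more variation than it corrects, particularly with short TR and iron below about 34 mg/g. Extra scatter stops some pigs early and overloads others. Muscle offers a small benefit only around TR 1200 ms.

2. Review the phantom record, because drift or altered equipment, gain or scaling can masquerade as an iron change.

3. Average about 10 × 10 mm of homogeneous liver on a central slice to get S. Avoid vessels and artifacts so that S represents tissue.

4. Model the archive as ln(iron) = a + b × S. Allow for repeat visits with a random pig effect, and for uneven scatter with signal-dependent variance.

5. Test predictions on entirely withheld pigs, alongside a liver/muscle model, as supporting evidence is narrow. Prefer the ratio only if errors near 15 mg/g are smaller.

6. Stop loading when exp(a + b × S) reaches 15. Biopsy animals within prediction error of that threshold, since imaging cannot classify them confidently.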